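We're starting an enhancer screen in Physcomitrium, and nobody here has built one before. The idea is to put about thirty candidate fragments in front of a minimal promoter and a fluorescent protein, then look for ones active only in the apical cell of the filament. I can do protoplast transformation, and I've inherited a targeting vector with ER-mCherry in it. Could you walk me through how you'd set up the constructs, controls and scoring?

I'd put each fragment upstream of a minimal 35S promoter and target one neutral locus, such as Pp108. Pilot the controls first: minimal promoter alone, a constitutive promoter, a known apical promoter if available, and untransformed moss.

Your ER-mCherry will persist in subapical daughters and blur specificity, so I'd swap in a destabilised nuclear reporter, or keep it for a first pass only. It might also yield free mCherry that moves between cells, though this is uncertain in moss, so don't reject a fragment for faint subapical signal that fills nuclei rather than ringing them.

Transform linearised DNA, select twice with a nonselective interval, and confirm both junctions and single copy number. Keep three independent lines per fragment.

Image week-old filaments with fixed settings, using a band-pass filter to exclude chlorophyll. Score twenty per line blind, chloronema and caulonema separately, comparing apical with subapical intensity. Normalise to the constitutive control, since dense tip cells look brighter anyway, and confirm hits by retransformation.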